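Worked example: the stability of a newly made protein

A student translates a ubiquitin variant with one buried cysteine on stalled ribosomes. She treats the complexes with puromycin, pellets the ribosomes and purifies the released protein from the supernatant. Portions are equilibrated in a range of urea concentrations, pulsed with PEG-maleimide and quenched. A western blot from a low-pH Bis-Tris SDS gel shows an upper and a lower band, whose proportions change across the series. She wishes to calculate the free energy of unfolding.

Band positions need special attention when a nascent chain enters the gel joined to tRNA. Such species can run faster after incubation at intermediate urea concentrations, and they must be located lane by lane with the help of RNase A digests. In this example, however, puromycin freed the chain before it met any urea. No tRNA is attached, so that shift is not expected and a digestion series would add nothing.

The ordinary analysis is appropriate. The student places one row of equal boxes over the upper, PEG-labelled band and another over the lower, unlabelled band. Using an exposure in the linear range, she subtracts background and computes f = labelled/(labelled + unlabelled).

She then fits f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT]. The parameters are the folded baseline a, the amplitude b, the midpoint C and the denaturant dependence m. With no ribosomes to preserve, she can use the whole titration and fit m directly, provided both plateaus are covered. The product mC is the free energy she wants.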